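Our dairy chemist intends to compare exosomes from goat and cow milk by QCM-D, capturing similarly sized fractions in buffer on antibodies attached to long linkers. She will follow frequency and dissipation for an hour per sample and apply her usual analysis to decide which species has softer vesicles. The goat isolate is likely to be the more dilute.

Most people would extrapolate ΔD/|Δf| linearly to zero shift and compare intercepts. For tethered exosomes, however, the ratio is about 40% greater at one tenth the shift, so the intercept moves with the range fitted. Goat vesicles could seem softer simply because fewer bind.

She should keep linker, buffer, overtone and normalization alike and zero both signals right before binding. Then she should pick a |Δf| that both isolates attain, safely above noise, and compare the species by their ratios at that value.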